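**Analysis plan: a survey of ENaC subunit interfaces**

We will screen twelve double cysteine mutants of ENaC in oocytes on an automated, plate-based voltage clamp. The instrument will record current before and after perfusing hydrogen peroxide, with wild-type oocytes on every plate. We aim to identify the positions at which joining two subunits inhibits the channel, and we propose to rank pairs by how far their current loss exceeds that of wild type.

**Basis for calling a hit.** Excess loss over wild type will not be sufficient. In oocytes, peroxide can inhibit ENaC substantially more when just one engineered cysteine is present, and DTT does not reverse this. Mouse αE557C behaves this way, whereas several other cysteine mutants do not. One sensitive site could push every pair containing it up the ranking. Each pair will therefore be analyzed as a set of four: wild type, both single mutants and the double mutant.

**Acquisition.** After a stable baseline at −100 mV, the instrument will deliver 0.045% peroxide for 3 minutes, wash solution for 1 minute and freshly prepared 10 mM DTT for 2 minutes. Every recording will end in 10 µM amiloride.

**Calculation.** The current remaining in amiloride will be subtracted from all readings. Each oocyte will then contribute two ratios:

- The oxidation ratio is current after oxidant and wash divided by baseline current.
- The recovery ratio is current after DTT divided by baseline current.

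**Choice of reagent.** Single mutants will be examined first. One that loses more current than wild type and does not regain it in DTT will exclude every pair containing that cysteine from the peroxide analysis. Pairs with two unaffected single mutants will keep their peroxide data.

**Repeat runs.** For excluded pairs, all four constructs will be recorded in fresh oocytes using 1 µM copper sulfate for 40 seconds, a wash, 10 mM DTT for 1 minute and then amiloride. This pulse largely avoids the side effect at mouse αE557C/γQ398C and serves as the starting condition for our pairs. An inconclusive run will prompt a change of dose, reagent or pair.

**Reporting.** Copper results will be listed separately as effects of copper-induced linking, since copper may join only some channels or create a DTT-removable metal bridge. We will rank a pair only if its inhibition depends on both cysteines, remains after washout and reverses with DTT.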